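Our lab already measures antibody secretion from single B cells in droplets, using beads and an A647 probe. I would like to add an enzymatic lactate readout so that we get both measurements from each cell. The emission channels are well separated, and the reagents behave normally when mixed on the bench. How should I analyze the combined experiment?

Live B cells can extinguish A647 throughout their droplets when lactate reagents are present, sometimes affecting half the sample. Bench mixing misses this, and bead ratios can disguise it.

Split your cells, including the most activated, between runs with and without those reagents. Before estimating secretion, divide each droplet's fall in total intensity, from first frame to lowest later frame, by its first value. Flag anything beyond the median plus three standard deviations of occupied, reagent-free controls. Report that share as having unmeasurable IgG. The remainder skews toward low lactate, so use reagent-free population IgG results when flags are common.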